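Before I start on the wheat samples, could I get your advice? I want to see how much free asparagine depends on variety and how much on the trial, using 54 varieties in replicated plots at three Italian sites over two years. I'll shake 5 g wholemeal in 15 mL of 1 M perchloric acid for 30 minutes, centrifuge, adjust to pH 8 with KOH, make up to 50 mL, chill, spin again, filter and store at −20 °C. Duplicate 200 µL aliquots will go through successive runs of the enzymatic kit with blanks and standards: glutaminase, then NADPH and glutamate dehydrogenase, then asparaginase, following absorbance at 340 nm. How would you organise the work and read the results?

Let's follow the flour through. Perchloric acid stops enzymes and precipitates protein. It can also hydrolyse asparagine, but 30 minutes at room temperature should cost very little. KOH and chilling remove most of the perchlorate, and the assay dilutes the remainder. Glutaminase and glutamate dehydrogenase then clear glutamine and existing ammonia, so once the baseline settles, the final absorbance drop measures asparagine.

The pellet also holds back some extract. If we simply decant and make up to 50 mL, we could lose roughly a third. Much of that loss would be common to all samples, and we can avoid it by neutralising a measured portion and scaling to the full extraction volume.

Could run differences imitate biology? We are measuring a stoichiometric endpoint with blanks and standards each time, so modest changes in enzyme activity mostly alter the waiting time. We would expect errors of roughly a few percent, while varieties and trials commonly differ by tens of percent or more. That is too small to overturn the main pattern.

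So we can go ahead with this assay. We have 324 samples per field replicate, which we spread across extraction days and runs so that each mixes varieties and trials, with one reference flour throughout. We average duplicates, express results per dry mass, and fit variety, site, year and their interactions, with blocks within trials. The variance components answer your question, and the variety-by-trial interaction tells us how dependably a low-asparagine variety stays low.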